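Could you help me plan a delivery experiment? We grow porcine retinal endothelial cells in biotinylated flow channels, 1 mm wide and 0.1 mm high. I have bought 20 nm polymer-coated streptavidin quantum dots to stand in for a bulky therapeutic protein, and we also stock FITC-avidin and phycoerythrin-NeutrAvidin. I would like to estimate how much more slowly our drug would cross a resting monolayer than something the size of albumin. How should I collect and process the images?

Use phycoerythrin-NeutrAvidin as your bulky stand-in, and compare it with FITC-avidin, which is close to albumin in size. Matching by size works only when probe and drug take the same route. Both proteins use junctions, whereas streptavidin dots seem to cross the cell body itself. Their apparent permeability at rest can exceed avidin's about fourfold and the large protein's more than tenfold. If your drug passes between cells, dots could greatly exaggerate its delivery.

Start with channels containing no cells. Make sure brightness rises linearly with concentration and that the coating can bind much more tracer than a run will supply.

Next, perfuse the monolayers with roughly 0.1 µM tracer in 1% albumin, giving the dots their own channel if you still want to test them. Note the luminal intensity, I₀. Photograph the substrate at two-minute intervals for around twenty minutes, rinsing out free tracer briefly each time.

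Bound signal, I, is cumulative, so its slope measures flux. Compute P = (dI/dt)(V/A)/I₀, with both intensities representing amounts in the same stretch of channel. V/A is ab/[2(a+b)] for width a and height b, or about 0.0045 cm in your device. Use seconds to obtain cm/s.

Then establish where each probe went. Resting protein deposits are dim, so end with 10 nM platelet-activating factor and lay the images over cell outlines and nuclei. Expect avidin along borders, the large protein at three-cell corners, and dots spread across cell bodies except at nuclei.

Dots stuck in cytoplasm would give that pattern too, so call their value apparent until you remove the cells and find the signal still there. Add a lectin stain, as a depleted glycocalyx may selectively boost dot flux.

These ratios have a slim basis in rat cultures with one dot formulation and no flow across the wall. Verify them in your porcine cells, and do not extend them to intact retinal vessels.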